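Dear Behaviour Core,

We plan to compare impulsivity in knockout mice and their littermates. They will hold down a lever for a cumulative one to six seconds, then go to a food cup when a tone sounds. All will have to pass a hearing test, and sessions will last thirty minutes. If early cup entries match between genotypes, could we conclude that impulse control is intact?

Dear colleague,

Deafness is the usual worry with a tone cue, but your screening covers that. My concern is that your signal lies one step beyond the behaviour of interest, so anything stopping in between reads as zero. Some protein filaments likewise escape detection by light scattering, probably because they must also bundle.

A mouse could release early and press again without approaching the cup, leaving an impaired genotype looking normal. Rats holding in nose ports abort responses several times more often than they complete them early. I can only suspect this of mice on levers, but your logs should settle it.

Matching entries would speak only to completed responses. Please score quick pre-tone releases and re-presses as a second main outcome. Exclude switch bounce and long breaks blind to genotype, verify against video, and compare both rates per trial, with long holds defined beforehand and analysed separately.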